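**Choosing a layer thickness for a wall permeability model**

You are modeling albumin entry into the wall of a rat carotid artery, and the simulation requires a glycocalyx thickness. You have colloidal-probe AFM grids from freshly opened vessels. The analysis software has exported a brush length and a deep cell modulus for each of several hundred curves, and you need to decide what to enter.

**Cause of error:** Bare patches also return lengths, spuriously short ones, so an overall average describes a thin, continuous barrier that does not exist.

**Fix:** Classify curves with a two-component Gaussian mixture on log length and log deep modulus. Model the long, soft group as covered area, using its geometric mean length. Model the short, stiff group as uncovered, discarding its lengths. Weight the areas by their shares of curves.

**Check:** Confirm that clusters are distinct and map into patches. "Bare" means only mechanically undetectable, so test your model's sensitivity to that assumption.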